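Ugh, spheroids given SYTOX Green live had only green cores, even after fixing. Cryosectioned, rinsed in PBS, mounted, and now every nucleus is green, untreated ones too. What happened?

Most likely the SYTOX redistributed after sectioning. It only distinguishes live from dead while intact membranes keep it out, and it binds DNA noncovalently, so fixation doesn't anchor it. Freezing and cutting opened every cell, and the PBS and mountant then let leftover dye and dye from the cores reach all the nuclei. Your original green cores were probably real. Untreated spheroids often have dead centers too, so they would do the same if they received SYTOX.

If by untreated you mean they never saw SYTOX, suspect transfer through a shared slide or rinse jar, then a nuclear stain in the mountant. Fixative autofluorescence is less likely, since it usually includes the cytoplasm.

To check, cut a fresh section from an existing block and image it dry, straight away. Then add PBS and image the same field over half an hour at the same exposure. Green spreading into the rim confirms redistribution. Alongside it, mount a section that never saw dye, using fresh buffer, to test the mountant. If the dry section still shows only a green core, you can rescue this experiment by imaging everything dry before any staining. If it is already uniformly green, the dye moved during storage, sucrose or embedding, and that signal can't be scored.

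For the next batch, use a fixable amine-reactive dead cell dye, such as LIVE/DEAD Fixable or Zombie, which binds covalently. Start at 1:500 to 1:1000 for 30 to 60 minutes in protein-free buffer, wash well, then fix. Check that it reaches the center of your largest spheroids, using a few imaged live with SYTOX for comparison.

For the blocks you already have, TUNEL is a good fallback, with cleaved caspase-3 if you specifically want apoptosis. Choose red or far-red detection, since the green channel is now occupied, and compare sections through the middle of each spheroid, because glancing cuts miss the core.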